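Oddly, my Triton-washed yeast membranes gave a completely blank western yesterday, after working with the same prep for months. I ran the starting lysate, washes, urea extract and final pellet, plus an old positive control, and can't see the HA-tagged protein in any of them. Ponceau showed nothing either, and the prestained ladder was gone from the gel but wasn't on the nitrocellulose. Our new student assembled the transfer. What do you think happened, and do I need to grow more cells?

The transfer almost certainly ran backwards, with either the membrane on the wrong side of the gel or the cassette or leads reversed. The ladder left the gel and never reached the nitrocellulose, so your proteins probably went into the filter paper and buffer. Nothing here implicates the prep, and you don't need more cells if you have sample left.

Run a fresh gel and assemble the transfer together. Starting from the negative side, usually black, the order is sponge, paper, gel, nitrocellulose, paper, sponge. Check the cassette orientation and leads, and use fresh transfer buffer with your usual methanol and settings. After ten minutes, switch off and lift a corner without shifting the gel to see whether the ladder is reaching the membrane. Confirm with Ponceau before using antibody.

If yesterday's papers are still around, ladder colour on the sheet beside the gel would confirm reversal. Colour behind the membrane would suggest transfer straight through, so check the time and buffer, though that rarely removes everything.

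If sample is short, test the setup with ladder and positive control first. Regrow only if you have used up both the fractions and the starting material.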